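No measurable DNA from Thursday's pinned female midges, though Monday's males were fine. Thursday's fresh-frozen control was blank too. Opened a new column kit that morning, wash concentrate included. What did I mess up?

Most likely the ethanol never went into the new wash concentrate. Without it, the wash strips DNA off the column. Your fresh-frozen control failing too points to the extraction, rather than the midges' sex or age.

Check the bottle's tick box and liquid level, and ask whether anyone added ethanol. Do this for both washes if there are two. If in doubt, make up an unopened bottle with the stated volume of 96 to 100% ethanol, then date the lid.

If the washes were right, the next suspects are ethanol omitted at the binding step, swapped buffers, or a problem with the new proteinase K or precipitated lysis buffer. First reread one of Monday's extracts alongside Thursday's, since a blank there means the assay is at fault. Then split a fresh lysate between columns, using Thursday's wash on one and correctly prepared wash on the other. If only the latter works, you have your answer. If both fail, try another kit lot.

Keep any Thursday flow-throughs, especially the washes, because the DNA may be recoverable by rebinding to fresh columns with binding buffer and alcohol. Keep the eluates too, as unmeasurable amounts can still make libraries, and try a second soak if the bodies survive. Hold off on more pinned midges until a fresh control works.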